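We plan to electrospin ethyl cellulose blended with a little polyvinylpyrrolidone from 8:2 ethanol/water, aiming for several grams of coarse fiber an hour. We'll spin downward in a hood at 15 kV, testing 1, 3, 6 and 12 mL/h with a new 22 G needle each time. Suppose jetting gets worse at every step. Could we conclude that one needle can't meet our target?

Residue from earlier runs would be most people's first suspect, but new needles exclude it. The weak point is extending a trend past the range tested. Where two processes compete, a change in their relative speeds can reverse a trend, however consistent it has looked.

Your two are probably solution supply and drying at the tip. Unblended low-viscosity ethyl cellulose, at 20% in that solvent, also worsens toward 10 mL/h. At 100–150 mL/h, though, its cone pulls into the needle and the jet steadies, giving up to about 25 g/h of porous, bead-free microfibers, more uniform than slow feeding makes. You could therefore be rejecting perfectly adequate equipment.

Conclude only that your blend worsens up to 12 mL/h. The second polymer may shift or abolish the recovery, so add 30, 60, 100 and 150 mL/h, provided your pump can sustain them. Persist through intermittent jetting, collect for ten minutes each, then vacuum-dry and weigh. Look for separate, bead-free fibers by electron microscopy before ruling on the needle.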